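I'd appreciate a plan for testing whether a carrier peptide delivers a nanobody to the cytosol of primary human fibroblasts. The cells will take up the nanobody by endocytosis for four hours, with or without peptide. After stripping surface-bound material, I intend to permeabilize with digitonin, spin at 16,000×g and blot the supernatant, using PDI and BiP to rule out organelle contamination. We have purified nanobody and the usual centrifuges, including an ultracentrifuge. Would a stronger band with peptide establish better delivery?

Your cargo enters in endocytic vesicles, yet both of your purity markers belong to the ER. They cannot report on membranes that lack them. In digitonin-permeabilized mammalian cells, small membranes can remain in a 16,000×g supernatant with cargo still inside, so a stronger band might reflect more uptake without more escape. How much this affects your nanobody has to be measured. Until then, the band is an upper bound on free extracted nanobody.

Run both arms through these steps, because the peptide could alter trafficking.

1. Start with 2×10^6 cells in 100 µl of buffer containing 0.01% digitonin, for 10 minutes on ice. Check that this releases Hsp90 from your fibroblasts.
2. Give them 10 minutes at 16,000×g and 4°C. Put aside the pellet and a sample of supernatant.
3. Give the remaining supernatant 30 minutes at 100,000×g and 4°C, and collect both fractions. This step matters most, because it removes detectable carryover and leaves free protein in solution.
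4. Load equal cell equivalents and probe for nanobody, Hsp90, PDI, BiP and ERGIC-53. Look for a final supernatant with Hsp90 and without the other three markers. ERGIC-53 can reveal small membranes that PDI and BiP miss, though it is not an endosomal marker.
5. Since your claim depends on the nanobody being outside a membrane, test that directly. Try 0.3 mg/ml trypsin for one hour at 4°C, with and without detergent, and stop it with 4 mM TLCK. Include purified nanobody to confirm that it is digestible under these conditions. Enclosed nanobody survives unless detergent is present.

Pelleted nanobody could also be surface-bound or in large complexes, so don't call it enclosed on sedimentation alone. Conclude that the peptide improves delivery only if it increases the nanobody that stays in the cleared supernatant and is accessible to trypsin.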